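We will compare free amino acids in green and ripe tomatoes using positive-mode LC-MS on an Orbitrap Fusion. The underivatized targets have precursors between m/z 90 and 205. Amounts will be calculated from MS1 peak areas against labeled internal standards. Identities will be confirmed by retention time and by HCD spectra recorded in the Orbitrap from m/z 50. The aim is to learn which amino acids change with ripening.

A Fusion HCD scan starting at 50 can weaken fragments above roughly m/z 250. Support for this is limited and laboratories' results conflict, so work on heavier precursors calls for comparing starts of 50 and 85 on a standard near 400. Our singly charged targets end at 205, so none of their fragments can reach that region. A higher start would merely discard useful ions, such as proline's at 70. We will therefore acquire from 50, confirm identities against standards and compare concentrations between ripening stages as usual.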